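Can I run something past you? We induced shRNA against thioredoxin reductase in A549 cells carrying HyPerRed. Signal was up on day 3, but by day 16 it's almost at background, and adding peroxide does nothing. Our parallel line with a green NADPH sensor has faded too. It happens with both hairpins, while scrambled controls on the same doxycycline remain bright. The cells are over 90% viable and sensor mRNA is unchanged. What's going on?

My best bet is that prolonged redox imbalance is disabling the sensors themselves, so even a peroxide sensor can go dark in stressed cells. The mechanism is uncertain, but two different sensors fading with unchanged mRNA points to translation, folding or degradation, and both hairpins agreeing makes it likely to be on-target. The day 3 rise may reflect peroxide, although HyPerRed also responds to pH. Report day 16 as unmeasurable, since darkness measures neither peroxide nor stress, and normalizing to scrambled controls can't correct it.

The quickest test is a western blot for the sensors at days 0, 3 and 16, alongside scrambled controls, using soluble and insoluble fractions. Normalize to total protein, and use a tag or suitable RFP antibody for HyPerRed, since anti-GFP won't recognize it.

If the protein is gone, faster degradation or slower synthesis is likeliest. Try 5 to 10 µM MG132 or 100 nM bafilomycin for four to six hours. Recovery on the blot implicates the proteasome or lysosome, respectively, while a ten-minute puromycin labelling pulse reveals reduced translation. Use a methionine analogue instead if your cells are puromycin-resistant.

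If it has moved into the pellet, it is aggregating, plausibly through abnormal disulfides. Block thiols with 20 to 50 mM NEM at harvest and compare reducing and nonreducing gels.

If it is soluble and abundant but dark, suspect failed chromophore maturation or acid quenching. Clamping live cells at pH 7.5 with 10 µM nigericin in high-potassium buffer should reverse quenching within minutes. Simple sensor saturation doesn't fit, because oxidized HyPerRed is bright.

For the next run, sample every two or three days and include plain GFP or mCherry, ideally on the same transcript, to see whether the loss is general. Whichever mechanism it is, the practical fix is to measure before fading begins, or lower the doxycycline for a milder knockdown. Challenge both sensors with peroxide each time, and compare only days when every group is still visible and responsive. If you need day 16, use peroxiredoxin dimer blots and a biochemical NADPH/NADP+ assay, remembering that the dimers reflect impaired recycling as well as peroxide. Staining fixed cells for 4-hydroxynonenal adds a measure of accumulated lipid damage that needs no working sensor.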